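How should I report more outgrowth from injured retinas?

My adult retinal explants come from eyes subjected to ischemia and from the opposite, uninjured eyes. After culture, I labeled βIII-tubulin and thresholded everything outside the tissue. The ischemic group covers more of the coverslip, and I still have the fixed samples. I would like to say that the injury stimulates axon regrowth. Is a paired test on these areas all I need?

First find out what is covering the coverslip. Ischemia increases the migration of astrocytes and Müller cells, some of which express βIII-tubulin. Your areas could differ even if axon growth were identical.

Restain for GFAP and nuclei, and image all the way around explants of matching size. Working blind, count the thin, continuous, tubulin-positive, GFAP-negative fibers that cross a line 200 µm from the edge. GFAP is essential even there, because long glial processes can resemble axons and often show no nucleus. Where the labels overlap, use confocal sections. Simply subtracting the GFAP channel would discard axons growing along glia.

Average roughly five to eight attached explants per retina and run your paired test on those counts. Separately, report double-positive cells and outside GFAP area divided by explant area.

You can also sort your original signal into axonal, glial, and uncertain parts. If the axonal advantage survives with and without the uncertain part, and the counts agree, you have support for greater regrowth in culture.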